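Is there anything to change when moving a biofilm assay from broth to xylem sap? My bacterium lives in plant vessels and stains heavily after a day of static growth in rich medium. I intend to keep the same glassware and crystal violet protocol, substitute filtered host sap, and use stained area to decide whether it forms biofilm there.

**Best answer:** You may need to change the surface. A strong biofilm former can leave very little on bare glass in sap, so substitution alone risks a false negative. Coating with carboxymethyl cellulose (CMC)–dopamine lifts coverage roughly sixfold for one Ralstonia strain in tomato sap. Other pairings need their own check.

Measure growth and biofilm in both media first. If sap biofilm is plentiful, carry on uncoated.

If it isn't, mix sodium CMC (10 mg/mL in 0.1 M MES, pH 5.5) with one-third volume of ethanol. Add one molar equivalent of DMTMM and, 15 minutes later, 0.7 equivalents of dopamine hydrochloride. Stir for a day in darkness at room temperature, dialyze (two days in 1% NaCl, three in water), and freeze-dry. Coat glass overnight at 37°C with a 20 mg/mL aqueous solution plus 20 µL of 1 M NaOH per mL, then rinse three times.

Run coated and bare glass together in sap, each with cell-free blanks to correct for retained dye. Keep the coating if corrected coverage improves, and turn to nutrients, time and flow if it doesn't.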